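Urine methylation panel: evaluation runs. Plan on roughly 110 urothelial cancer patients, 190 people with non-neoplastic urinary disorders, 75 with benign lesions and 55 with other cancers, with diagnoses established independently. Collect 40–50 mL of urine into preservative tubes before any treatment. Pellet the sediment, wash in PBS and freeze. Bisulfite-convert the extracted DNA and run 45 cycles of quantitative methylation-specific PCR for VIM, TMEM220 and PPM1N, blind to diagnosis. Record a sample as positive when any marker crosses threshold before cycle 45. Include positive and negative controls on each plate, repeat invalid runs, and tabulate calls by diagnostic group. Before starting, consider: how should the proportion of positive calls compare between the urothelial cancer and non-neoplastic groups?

Urothelial tumours shed cells directly into urine, so sediment collected before treatment is a suitable source of tumour DNA. Methylation-specific PCR can detect that DNA against a large unmethylated background, although small, low-grade tumours may shed too little to be found.

The main concern is that calling any one marker positive accumulates false positives. As an illustration, three independent markers that are each 97% specific give about 9% positive controls, and three that are each 95% specific give about 14%. Overlap between their false positives would lower those totals. The same rule also recovers tumours that lack methylation at one locus. For controls to reach even 50% positivity, each independent marker would need to be positive in about a fifth of them, which would be poor performance for cancer-selected markers. A fitted model might improve the trade-off, but the simple rule is unlikely to erase the separation.

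The permissive cycle limit is a related concern, since very late signals can arise from incomplete conversion, mispriming or trace age-related methylation. However, primers covering several CpGs and converted cytosines discriminate strongly against the wrong template, and the plate controls should expose widespread background. Inflammatory cells in non-neoplastic urine should mostly add unmethylated DNA. Some late false positives are plausible, but rates approaching those in cancer are not likely.

The proportion of positive calls should therefore be much higher in the urothelial cancer group. Rough planning figures are 80–90% of cancers, or about 90–100 of 110, against 5–20% of non-neoplastic cases, or about 10–40 of 190. The evaluation can proceed as planned and will establish the actual rates, with benign lesions and other cancers reported separately.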